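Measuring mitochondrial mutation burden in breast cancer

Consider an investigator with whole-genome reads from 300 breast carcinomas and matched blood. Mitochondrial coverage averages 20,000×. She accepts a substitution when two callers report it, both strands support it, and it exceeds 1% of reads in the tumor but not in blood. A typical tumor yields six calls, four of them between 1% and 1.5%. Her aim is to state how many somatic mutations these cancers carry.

Most of the calls sit barely above the cutoff, which is where recurring technical errors would collect. An error hovering near 1% can pass in the tumor and fail in blood, thereby appearing somatic. Its 200 or so reads may cover both strands and convince both callers.

She should therefore adopt 5% provisionally, retaining her other filters, requiring two reads per strand and excluding positions 513–525 and 3105–3109. Plotted by strand and trinucleotide context, these reference calls should be largely C>T on the heavy strand and T>C on the light. The control region, where the bias reverses, needs its own plot.

Calls at 3–5%, 2–3% and 1–2% are admitted in that order, stopping at the first bin that departs from this pattern. Excess T>G is the chief warning. With T>G fractions p in the bin and r in the reference, artifacts make up at least about (p − r)/(1 − r), provided the true spectrum is unchanged.

She reports the burden above the resulting threshold and leaves abnormal bins unresolved. Support for 5% is narrow, and using it does not show that lower mutations are rare.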